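What is left after a partial removal can suppress an activity that a fuller removal would reveal.

A protein fragment made in bacteria may take up no phosphate from a kinase, although a shorter piece of that same fragment is labelled well. The target was present all along, possibly hidden by misfolding of the longer version.

Infected mice can survive poorly without either of their two main T-cell classes, yet almost normally without both. The mechanism is unknown, though an unrestrained class may do damage. In both cases, taking more away helps.

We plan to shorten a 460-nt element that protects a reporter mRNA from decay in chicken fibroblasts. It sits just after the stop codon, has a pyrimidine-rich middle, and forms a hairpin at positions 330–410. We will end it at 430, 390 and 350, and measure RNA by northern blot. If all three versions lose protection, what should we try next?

Every version keeps some of the same structure, and such leftovers can disable an otherwise sufficient remainder. The hairpin sequence corresponds to the surplus protein or the remaining T cells, although any mechanism would differ: here it might mispair with the core. Giving up could leave over 100 needless nucleotides marked as essential. Unlike a cell class, a hairpin has an uncertain edge, so full removal takes several tries.

Consecutive inactive truncations do not show that the deleted RNA is required. Cut deeper:

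1. Clear the hairpin with ends at 325, 318 and 310.
2. Calculate retained activity as (construct − no element)/(full length − no element), taking a cutoff from control scatter.
3. Stop only when deeper cuts, including removal of the next whole domain, stay inactive.
4. Set the provisional boundary at the shortest reproducibly active construct, even if longer ones fail.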